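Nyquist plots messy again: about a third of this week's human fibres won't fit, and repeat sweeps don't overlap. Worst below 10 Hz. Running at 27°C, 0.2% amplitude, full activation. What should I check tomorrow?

My best bet is force drifting during the sweep, from rundown or slipping ends. Slow cycles are most vulnerable to drift, and a changing fibre would also explain the mismatched repeats.

Start by comparing raw force traces from this week's good and bad fibres. Then run duplicate sweeps on a rigor or fixed fibre at 27°C. If those are messy too, go straight to the rig checks in step 4.

1. Check for a steady plateau. Wait until force settles, and aim for under 2–3% change per sweep. Fit a sloping baseline alongside the sine wave at each frequency, which may rescue existing data. Sweep down and then up, since a mismatch reveals change over time. Shorten activation by dropping the lowest frequencies your fit can spare.

2. Watch the attachments and striations during activation. Creeping ends or sudden force steps suggest slippage, so fix the tips with glutaraldehyde and reclip on the fixed regions. If the striations become disordered, use a minute or two in low-EGTA preactivating solution, activate once at 15°C, then relax and reset sarcomere length before warming to 27°C.

3. Make fresh activating solution, especially if thick fibres fail most or the trouble follows a batch. Use about 5 mM MgATP, 15–25 mM phosphocreatine and 300 U/ml fresh creatine kinase to keep the core supplied, add 1 mM DTT, and set the pH at 27°C.

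4. Record a minute of baseline with the hooks immersed and no fibre. Briefly switch off the stirrer, pump and temperature controller in turn to find any slow wander. Keep the bath topped up, because a moving meniscus pulls on the transducer.

5. Type the failures. Slow human fibres have their main features at low frequencies, so repeatable loops that still won't fit may need a lower frequency range and different starting values.

If force keeps falling, combine fixed ends and the initial 15°C activation with a gentler 0.05% amplitude, provided the signal stays clear of the noise. Healthy human I and IIA fibres handled this way usually withstand about three minutes of activation even at 37°C, so 27°C alone is unlikely to explain your losses. If fibres remain unstable, try 20°C, analysing those data separately. Exclude fibres losing over 10–15% of their force, and log exclusions by type and group, because losing a third could bias your comparison.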